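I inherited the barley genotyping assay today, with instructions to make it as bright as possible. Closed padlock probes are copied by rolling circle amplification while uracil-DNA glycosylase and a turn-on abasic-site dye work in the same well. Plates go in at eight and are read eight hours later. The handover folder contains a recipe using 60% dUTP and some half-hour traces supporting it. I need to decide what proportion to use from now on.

Those traces stop too soon for me to use. High dUTP leads for roughly 100 minutes, but below about 2% should finish brighter, so 1% is my starting guess. I will test 0, 0.5, 1, 2, 10 and 60% at constant dUTP plus dTTP, record all eight hours, subtract the zero-dUTP well and rank the final readings. If 0.5% wins, I will go lower before replicating the winner and its neighbors. The evidence behind these figures is narrow, so my own endpoint decides.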